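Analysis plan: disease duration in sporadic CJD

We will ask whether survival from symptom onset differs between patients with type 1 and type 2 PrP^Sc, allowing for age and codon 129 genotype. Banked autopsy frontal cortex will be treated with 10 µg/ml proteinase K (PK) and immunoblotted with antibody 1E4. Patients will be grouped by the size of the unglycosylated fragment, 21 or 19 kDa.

The digestion must change before any patient is grouped. At 5–10 µg/ml PK, 1E4 shows a band near 19 kDa in type 1 brain, and mostly PK-sensitive PrP^Sc can give one too. Underdigestion thus makes the fragment look smaller, which would put type 1 patients in the type 2 group and distort the survival comparison. No type will be taken from such blots.

Samples will instead receive 50 µg/ml PK for one hour at 37 °C, because the 21 kDa band of type 1 dominates above 25 µg/ml. A parallel blot will be probed with 3F4. At equal load and exposure, the type 1 control must run at 21 kDa, the type 2 control at 19 kDa, and non-CJD brain must be blank. Failed runs will be corrected and repeated.

A blank patient lane does not exclude prion disease. Those cases will remain untyped and be examined for PK-sensitive PrP^Sc. The survival model will include only patients classified by their dominant unglycosylated band on an accepted run.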